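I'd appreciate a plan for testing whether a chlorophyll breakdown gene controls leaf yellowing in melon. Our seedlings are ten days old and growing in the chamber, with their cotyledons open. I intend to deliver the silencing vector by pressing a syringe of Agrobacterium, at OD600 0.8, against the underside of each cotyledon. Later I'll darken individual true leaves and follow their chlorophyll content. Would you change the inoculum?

I would leave it as it is. Density needs rethinking when an injection recipe is carried over to a seed soak. Germinated bottle gourd seeds left for a day at OD600 1.0 give far fewer silenced plants than those left at 0.4. You are injecting seedlings that are already growing, and 0.8 is within the normal range for that job.

Prepare the target construct, an empty vector and a phytoene desaturase marker at the same density. Assign plants at random, infiltrate both cotyledons, and mix the groups across the chamber shelves. Once the marker plants show bleaching in their true leaves, measure your target transcript in leaves of the same age from the other two groups.

Then take a starting chlorophyll reading, cover one matching leaf per plant, and follow the decline against the empty-vector plants. Leave the marker plants out of that comparison, since their pigment is already affected. Your inoculum needs no extra dilution, so inject at 0.8 as planned.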